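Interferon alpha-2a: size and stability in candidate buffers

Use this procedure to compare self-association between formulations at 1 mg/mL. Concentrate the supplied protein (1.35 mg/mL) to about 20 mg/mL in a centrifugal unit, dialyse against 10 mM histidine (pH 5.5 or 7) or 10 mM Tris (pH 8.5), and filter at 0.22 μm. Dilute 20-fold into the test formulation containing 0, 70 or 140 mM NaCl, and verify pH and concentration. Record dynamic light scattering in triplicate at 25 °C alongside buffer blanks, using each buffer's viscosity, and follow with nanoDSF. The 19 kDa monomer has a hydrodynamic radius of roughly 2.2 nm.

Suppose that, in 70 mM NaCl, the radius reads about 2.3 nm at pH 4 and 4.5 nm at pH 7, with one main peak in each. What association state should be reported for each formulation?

Light scattering gives a radius from diffusion, so repulsion or attraction between molecules can shift it without any assembly. At 1 mg/mL in 70 mM NaCl, such shifts should be only a few percent, far short of a doubling.

Report the pH 4 formulation as predominantly monomeric, since 2.3 nm matches the expected size. Report the pH 7 formulation as self-associated into soluble oligomers with an apparent radius of 4.5 nm. Doubling the radius corresponds to roughly eight subunits for a compact sphere, or fewer for an elongated assembly. Quote this only as an approximate size, because a single intensity-weighted peak can contain several oligomers and some monomer.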